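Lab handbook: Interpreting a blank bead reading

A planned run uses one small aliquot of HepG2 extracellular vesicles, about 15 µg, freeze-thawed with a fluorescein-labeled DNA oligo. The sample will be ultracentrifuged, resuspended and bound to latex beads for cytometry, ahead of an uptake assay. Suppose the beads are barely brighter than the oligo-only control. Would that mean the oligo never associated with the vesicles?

Examine an unspun sample before calling this a loading failure. One ultracentrifugation erases nearly all bead-associated oligo signal from a prep like this, even when it was there beforehand.

1. Load enough for two 15 µg portions and spin only one, so that cleanup is the only difference.
2. Capture each on 4 µL of 4 µm aldehyde/sulfate latex beads. Include oligo alone to reveal binding that needs no vesicles.
3. Measure oligo and CD63 intensities. These amounts can saturate the beads and hide losses, so dilute both portions equally until CD63 tracks vesicle amount.
4. Compare the portions, since the pattern guides your next move. If both signals drop, vesicles are being lost or poorly captured, so try a larger prep and recheck. If only oligo drops, it is leaking or loosely bound, and scaling up may not help. If neither drops, go on to test delivery.
5. Unless the signal survives, give cells the whole loading mixture and compare with free oligo at the same final concentration. This accounts for unbound oligo without risking the sample.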